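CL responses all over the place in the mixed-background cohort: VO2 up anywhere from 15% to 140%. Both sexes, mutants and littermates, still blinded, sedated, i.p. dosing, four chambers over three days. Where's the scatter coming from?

I'd suspect the i.p. injections first, since some land in gut or fat, followed by uneven sedation and body temperature. Chamber or day effects come next, then sex and background.

While still blinded, plot baseline and absolute VO2 rise by chamber, day, sex and litter, because percentages magnify baseline noise. Clustering by chamber or day calls for leak and calibration checks, while sex or litter effects belong in the model.

Then retest a few high and low responders a week later with 1 mg/kg s.c., at 33 °C, with matched sedation and core temperature recorded. If they converge, it was technique. If the ranking holds, it's probably biology, possibly your genotype, so fix exclusion rules, unblind and compare same-sex littermates.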